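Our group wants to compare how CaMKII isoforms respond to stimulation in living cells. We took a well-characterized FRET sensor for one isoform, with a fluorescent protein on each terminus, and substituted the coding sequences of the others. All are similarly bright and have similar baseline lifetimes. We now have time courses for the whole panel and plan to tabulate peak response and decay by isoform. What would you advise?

The detail that matters is that only the original sensor was characterized, and the rest inherited its tags. A layout tolerated by one isoform can hinder another's assembly, as seems to occur when Green Camuiα is converted to β. Brightness and baseline lifetime cannot establish that holoenzymes have formed. Because adjacent subunits prolong activity by phosphorylating each other, unassembled sensors should decay early and accumulate less signal, affecting both columns of your table.

The decisive check is to size every construct. Transfect HEK293 cells separately with each sensor and a singly tagged reference of that isoform. After two days, sonicate in buffered saline and ultracentrifuge. Pass the supernatant over a Superose 6 size-exclusion column while monitoring GFP (475 nm excitation, 507 nm emission). Assembled material emerges close to its reference. Integrate that peak and any later ones, and exclude proteolysis with a denaturing gel.

Next, examine the lysates and a monomeric control by fluorescence correlation spectroscopy. Measure the lateral and axial focal radii, w and z, with beads, and obtain the diffusion time T from G(t) = G(0)/[(1 + t/T)√(1 + (w/z)²t/T)]. Calculate D = w²/(8T) for two-photon excitation. Rough guides are 10 µm²/s for holoenzymes and 60 µm²/s for truncated monomers, but rely on your controls and remember that an average can mask mixed populations. Titrate in coexpressed untagged subunits to probe coassembly.

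Then test function. A calmodulin-binding mutant should be silent, and an autophosphorylation mutant should switch off faster than the unmodified sensor.

Wherever assembly fails, vary the linkers, relocate tags or include untagged subunits, and repeat the sizing and time courses. Differences that vanish suggest artefacts. Peak responses will still need calibration.

Evidence for the β problem is limited to lysate, and it does not rule out real isoform differences. Pending validation, label the table by sensor and note that assembly may contribute.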